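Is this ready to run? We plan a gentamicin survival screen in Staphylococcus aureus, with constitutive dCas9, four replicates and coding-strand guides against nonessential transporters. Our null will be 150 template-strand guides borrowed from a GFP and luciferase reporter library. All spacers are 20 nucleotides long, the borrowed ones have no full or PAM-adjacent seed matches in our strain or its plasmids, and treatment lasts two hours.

Best answer: Your zero rests on a weakened version of the active tool, which is always worth examining. Such versions often do a little of their old job, and a sensitive system can turn that into a sizeable effect. Template-strand guides against ribosomal genes are a good example. They repress mildly and can improve antibiotic survival, so a null containing them sits too high and makes neutral knockdowns look sensitizing. Those guides need their own analysis as partial loss-of-function alleles.

Even mild repression needs somewhere for dCas9 to bind, however, and your borrowed guides have no target in these cells. Their strand label describes another experiment. In yours they are ordinary non-targeting controls. Run the screen as planned, calculate log2(stressed/untreated), and compare each transporter's guides with those 150.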